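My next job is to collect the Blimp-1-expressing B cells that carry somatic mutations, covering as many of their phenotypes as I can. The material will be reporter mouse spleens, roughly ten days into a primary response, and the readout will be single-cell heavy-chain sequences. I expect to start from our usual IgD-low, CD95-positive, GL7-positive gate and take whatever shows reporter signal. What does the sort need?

That gate would leave out cells I want. Some reporter-bright cells have little or no GL7 yet are about as mutated as germinal center cells, probably because GL7 is lost on the way to becoming a plasma cell. I can't just ignore GL7 either, because that lets in GL7-negative dim cells, which are mostly unmutated.

So I'll gate B220-positive, IgD-low, CD95-positive cells and plot GL7 against the reporter. Wild-type germinal center cells will set the detection threshold, and I'll divide the signal above it into dim and bright. I want three fractions: GL7-positive dim, GL7-positive bright, and bright with low or absent GL7. GL7-negative dim cells go to waste, as do conventional B220-intermediate, CD138-positive plasma cells, also largely unmutated this early. GL7-low dim cells are uncertain and get their own plate. I mustn't exclude on CD138 alone or add a zone gate, since either costs me wanted cells.

This is a workable scheme without a demonstrated gain in yield or purity, so I'll count each fraction as I index-sort all three into capture buffer.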